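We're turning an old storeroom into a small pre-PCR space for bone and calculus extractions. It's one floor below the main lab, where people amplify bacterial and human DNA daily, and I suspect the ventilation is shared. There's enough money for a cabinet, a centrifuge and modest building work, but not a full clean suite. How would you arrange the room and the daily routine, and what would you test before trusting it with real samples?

I'd spend the building money on the air first, since shared ducts can bring amplicons in from upstairs. A small room can work well if you control that and the foot traffic.

1. Have facilities trace the ducts, isolate any shared ones and fit an independent HEPA-filtered supply at about 10 to 15 Pa positive pressure. If that's unaffordable, borrow a room in a PCR-free building.
2. Add washable surfaces, door seals and a gowning lobby. Put a Class II cabinet with UV furthest from the door, with the centrifuge nearby. Drill in a separate enclosed box, and prepare reagents before handling samples.
3. Work there first thing, never after visiting upstairs, wearing coveralls, a mask, hairnet and double gloves. Take deliveries directly and bring nothing back down.
4. Clean with fresh 0.5% hypochlorite for ten minutes, rinse with water, then use UV for 30 minutes. Handle bone and calculus separately, and keep bleach away from guanidine buffers.
5. Before starting, smoke-test the door and run surface swabs and overnight open water tubes through qPCR for human mitochondrial DNA, 16S and upstairs' amplicons and library adapters.
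6. Sequence three batches of extraction and library blanks alongside ancient animal bone.

Expect some reagent-derived 16S, but any upstairs product means finding the route and retesting. Afterwards, include blanks in every batch and swab monthly.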